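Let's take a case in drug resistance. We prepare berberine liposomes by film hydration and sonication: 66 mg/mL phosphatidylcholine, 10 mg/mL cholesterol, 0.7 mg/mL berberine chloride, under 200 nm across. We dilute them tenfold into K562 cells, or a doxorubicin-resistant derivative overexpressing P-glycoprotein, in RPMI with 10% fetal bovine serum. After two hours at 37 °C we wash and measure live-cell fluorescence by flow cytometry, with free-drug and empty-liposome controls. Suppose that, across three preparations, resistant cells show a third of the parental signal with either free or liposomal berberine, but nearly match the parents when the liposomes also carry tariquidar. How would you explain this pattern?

I'll start with what the cytometer sees. Berberine fluoresces weakly in water and much more strongly when bound to nucleic acids or in less polar surroundings, so I am mainly measuring bound, cell-associated drug. It is also a cationic P-glycoprotein substrate, which makes the threefold deficit with free drug unsurprising.

Could something else supply the signal? Empty liposomes account for lipid background and autofluorescence. Loaded vesicles stuck to the surface could contribute, but if they dominated, I would expect the two lines to look alike even without tariquidar. Fluorescence from tariquidar itself would have to be about as large as several berberine signals to hide the gap by adding equally to both lines. That seems unlikely, and it would show as a large jump in the parental signal too.

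I also wonder whether warm serum aggregates or disrupts the vesicles. Wholesale breakdown of cholesterol-containing phosphatidylcholine liposomes in two hours in 10% serum is unlikely, although some leakage is plausible. Moreover, no removal of unencapsulated drug is described, so much of the berberine may be free from the start. That limits what I can say about the route of entry, but both lines meet the same particles, and particle changes would not explain rescue by a pump inhibitor.

If the liposomes offered no protection from efflux at all, I would expect the same resistant-to-parental ratio as with free drug, and a closing of the gap once the pump was blocked. That is exactly the pattern here.

I read this as P-glycoprotein pumping out berberine whether it is supplied free or in this formulation, with tariquidar restoring accumulation by inhibiting the pump. The liposomes alone do not bypass resistance. The result does not show that co-encapsulation is necessary, and I would expect free tariquidar to give a similar rescue.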